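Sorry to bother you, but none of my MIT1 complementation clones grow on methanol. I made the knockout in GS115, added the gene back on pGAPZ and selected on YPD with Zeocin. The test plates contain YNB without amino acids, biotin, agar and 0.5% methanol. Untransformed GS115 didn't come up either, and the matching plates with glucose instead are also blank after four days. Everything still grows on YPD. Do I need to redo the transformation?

No, keep your transformants. The plates are almost certainly just missing histidine. GS115 is a his4 mutant, and pGAPZ supplies Zeocin resistance but no HIS4. That explains why even the parent fails on both carbon sources while everything grows on YPD.

1. Pour plates with 1.34% YNB containing ammonium sulfate, 0.4 mg/L biotin, 40 mg/L histidine and either 0.5% methanol or 2% glucose. Add the methanol and filter-sterilised supplements once the agar cools to about 55 °C.

2. Wash the cells in water to remove YPD, adjust to an OD600 of 1 and spot tenfold dilutions of GS115, the knockout and several complemented clones. Leave out Zeocin, since the construct is integrated.

3. Incubate inverted at 30 °C for three to five days, adding 100 µL methanol daily to the lids of the methanol plates.

Everything should grow on glucose. On methanol, GS115 should grow and the knockout should not. Your clones should grow, but perhaps slowly, because one GAP-driven copy can supply less Mit1 than the methanol-induced native gene. To start today, spread 100 µL of 10 mg/mL histidine on any spare plates and let it soak in.

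If glucose plates remain blank, check that your YNB includes ammonium sulfate. If GS115 recovers on methanol but the clones fail or lag, check the MIT1 insert by PCR and sequencing before transforming again. If it is correct, screen by qPCR for a two-copy clone, which may grow normally. Use MIT1's own promoter if you also need the normal response to methanol concentration.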